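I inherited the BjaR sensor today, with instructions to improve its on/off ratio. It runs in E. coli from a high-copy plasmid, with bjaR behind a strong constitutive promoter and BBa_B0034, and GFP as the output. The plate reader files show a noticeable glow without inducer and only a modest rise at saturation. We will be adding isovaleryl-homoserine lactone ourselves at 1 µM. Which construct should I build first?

I should first cut BjaR translation about a hundredfold by swapping its ribosome-binding site for BBa_B0033, leaving GFP translation strong. My instinct was to keep the activator abundant, but a large surplus triggers transcription without ligand and can depress induced output. Less BjaR could therefore mean much less leak and a brighter on state. I'll pay with a higher half-maximal concentration (EC50), which 1 µM should comfortably cover. The evidence is narrow, so I'll titrate both versions and confirm that our dose remains ten to twenty times EC50 or more.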